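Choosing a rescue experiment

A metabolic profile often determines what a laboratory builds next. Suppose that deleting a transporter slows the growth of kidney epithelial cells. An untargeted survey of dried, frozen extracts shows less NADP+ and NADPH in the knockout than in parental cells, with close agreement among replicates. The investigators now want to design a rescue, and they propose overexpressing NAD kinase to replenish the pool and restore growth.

This design assumes that the pool has shrunk, which the survey cannot establish. NADP+ and NADPH degrade and interconvert during ordinary extraction and storage. If the deletion alters extract chemistry, perhaps by depleting glutathione, losses and ion suppression may differ enough between genotypes to invert the comparison. Replicates would share that bias. Its frequency and usual size are unknown, so test the premise before cloning.

1. Inspect precursors, pentose phosphate intermediates and products of NADP-dependent reactions. Inconsistency raises suspicion, but consistency does not replace remeasurement.
2. Prepare about five new cultures per genotype, with parallel wells for protein and spikes. Fresh material is essential, because calibration cannot restore degraded cofactor.
3. Aspirate the medium and immediately add cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Leave on ice for about three minutes, then add roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Take particular care with timing, as acid stops enzymes but also destroys NADPH on prolonged contact. Centrifuge cold.
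4. Quantify both forms that day by targeted LC-MS against separate, fresh calibration curves, ideally with isotope-labeled standards added at extraction.
5. For spare wells of each genotype, spike each form separately into the solvent. Recovery is (spiked result − unspiked result)/amount added. Look for conversion to the other form, and require recovery differences well below the claimed effect.
6. Calculate (moles NADP+ + moles NADPH)/protein. Plot the replicates, both forms and the fold change with its confidence interval. Where the assays conflict, adopt the validated result and disclose the conflict.
7. Corroborate a disputed result, if possible by testing whether transporter overexpression has the opposite effect. If the pentose phosphate pathway is implicated, label overnight with [1,2-13C]glucose. Lactate M+1/M+2, corrected for natural abundance, approximates oxidative pathway flux relative to glycolysis. It informs on NADPH production and does not measure pool size.

Build the rescue if depletion is confirmed. Otherwise, its rationale needs revisiting.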